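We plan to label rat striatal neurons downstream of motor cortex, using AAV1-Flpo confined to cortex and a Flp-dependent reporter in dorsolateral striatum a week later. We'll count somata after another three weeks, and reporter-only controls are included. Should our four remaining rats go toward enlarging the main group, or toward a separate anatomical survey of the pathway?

Best answer: You're inferring connections from a vector that moves backward as well as forward. That creates ambiguity when the counted cells have axons at the injection site, as striatal neurons do with injections into the external globus pallidus. Even there AAV1 can label mostly recipients, although results vary by lab, and you would need to check the cells against terminal and retrograde tracer patterns.

The striatum, however, sends no direct projection back to motor cortex. Its influence returns through other nuclei, so there are no striatal axons at your injection site to take up the virus. A survey would have no competing route to distinguish. Put the four rats in the main group, keep your planned controls, and count the labeled cells as putative recipients of cortical input.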